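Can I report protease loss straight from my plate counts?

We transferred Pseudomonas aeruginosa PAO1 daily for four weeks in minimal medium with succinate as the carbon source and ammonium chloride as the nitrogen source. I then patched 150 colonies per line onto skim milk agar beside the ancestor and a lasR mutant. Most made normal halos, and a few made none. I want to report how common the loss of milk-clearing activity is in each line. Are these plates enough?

Your cells grew on succinate and ammonium, which they take up without digesting any protein outside the cell. That makes the ordinary reading of your plates appropriate.

Halos become misleading when they are used to count cooperators in populations living on a protein such as casein. There, rpoS mutants can clear milk normally while benefiting from an aminopeptidase that others secrete, and you would screen for them using N-acetyl-L-glutamate as the sole nitrogen source. Your medium offers no shared protein digestion to exploit. Even if an rpoS mutant has arisen, that would not make it a protease cheater, and if it clears milk it belongs among your positives.

Go ahead and divide the number of halo-negative colonies by the number that grew, separately for each line. Give each proportion a binomial confidence interval, and use the lines as your replicates in any comparison. Repatch doubtful colonies beside your two controls and read them after 18 hours at 37°C, so that poor inoculation is not mistaken for lost activity. Report the result as the frequency of isolates that no longer clear milk.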